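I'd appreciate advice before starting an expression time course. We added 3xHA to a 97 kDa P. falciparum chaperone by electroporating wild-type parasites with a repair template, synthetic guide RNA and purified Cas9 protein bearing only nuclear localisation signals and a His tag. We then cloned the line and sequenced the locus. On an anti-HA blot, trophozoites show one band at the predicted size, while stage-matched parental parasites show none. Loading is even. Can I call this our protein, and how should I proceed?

Yes, you can assign that band to the chaperone. Bands of this size are ambiguous in lines made with a plasmid encoding HA-tagged Cas9, because continued expression can give signal near 168 kDa and a presumed fragment near 95 kDa. You delivered purified Cas9 with no HA tag, so that source of signal is absent. Your sequenced locus and blank parental lane support the usual reading.

Go ahead with the time course. Synchronise the clone tightly and collect samples about every eight hours across one cycle, making a smear each time to record the stage. Load equal parasite numbers, and keep a parental lane on each gel to show antibody background. Probe with anti-HA and choose an exposure within the linear range.

Include a total-protein stain to check transfer. Protein content rises as parasites mature, so state whether you report signal per parasite or relative to total protein. Repeat the series with independently synchronised cultures before naming the stage of peak expression.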